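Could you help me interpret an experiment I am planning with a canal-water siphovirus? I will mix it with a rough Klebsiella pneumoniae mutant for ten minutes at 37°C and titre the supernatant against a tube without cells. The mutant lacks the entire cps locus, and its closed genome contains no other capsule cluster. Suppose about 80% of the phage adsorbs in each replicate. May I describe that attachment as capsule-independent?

Yes. That conclusion is risky when just one capsule gene is deleted, because such cells can look rough yet keep large polysaccharide and bind phage. Labs get differing results on this, so a single-gene knockout needs checking with a second mutant, early and late readings, and a gel.

Your strain has no capsule cluster at all, so it cannot make even an incomplete capsule. Whatever holds the phage must be something else. Run the replicates and control as planned, and if you see that much adsorption, report it as capsule-independent.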